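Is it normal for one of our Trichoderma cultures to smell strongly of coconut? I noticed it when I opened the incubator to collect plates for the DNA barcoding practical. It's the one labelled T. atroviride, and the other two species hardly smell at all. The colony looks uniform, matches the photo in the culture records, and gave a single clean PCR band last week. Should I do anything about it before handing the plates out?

Yes, that's normal. T. atroviride is well known for its coconut smell, which comes from 6-pentyl-alpha-pyrone, an antifungal volatile. Many other Trichoderma species make little or none, so the difference between your cultures is expected too.

With a uniform colony that matches the records, there's no reason for extra checks, and you can hand the plates out as planned. Just have students keep the lids on except when sampling, and avoid sniffing open plates, since the spores spread easily. The smell makes a nice teaching point, as it's a traditional identification clue that they can compare with their barcoding results.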